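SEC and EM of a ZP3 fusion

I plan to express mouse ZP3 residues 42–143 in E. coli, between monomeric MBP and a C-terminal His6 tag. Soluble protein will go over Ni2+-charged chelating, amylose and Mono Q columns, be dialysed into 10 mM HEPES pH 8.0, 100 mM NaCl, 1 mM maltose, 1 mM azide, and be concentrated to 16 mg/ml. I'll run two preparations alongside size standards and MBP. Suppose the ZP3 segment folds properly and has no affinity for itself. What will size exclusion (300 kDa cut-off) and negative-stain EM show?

Size exclusion responds to hydrodynamic size, and negative stain outlines anything that excludes stain. Neither identifies what holds an assembly together, so the question is whether anything besides ZP3 self-association could make this roughly 55 kDa fusion look large.

Nickel leached from the first column could bridge His6 tags. However, 16 mg/ml is about 0.3 mM protein, so bridging a substantial fraction would require roughly tens to hundreds of micromolar nickel. That much is unlikely to survive amylose chromatography, Mono Q and dialysis. With only one tag per chain, residual metal would also favour dimers or small clusters over long filaments.

MBP can keep misfolded passengers in solution as large aggregates, which would matter for a disulfide-containing segment made in E. coli. Here, though, proper folding is stipulated, removing the exposed hydrophobic core and unpaired cysteines that would drive this. MBP itself remains monomeric at these concentrations, as its control should confirm.

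Both preparations should therefore give one dominant included peak at roughly 50–60 kDa, slightly ahead of MBP and well after the void volume, with at most traces of larger material. After dilution for EM, they should show dispersed, globular or slightly elongated particles roughly 5–10 nm across, with occasional drying clumps but no population of filaments.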